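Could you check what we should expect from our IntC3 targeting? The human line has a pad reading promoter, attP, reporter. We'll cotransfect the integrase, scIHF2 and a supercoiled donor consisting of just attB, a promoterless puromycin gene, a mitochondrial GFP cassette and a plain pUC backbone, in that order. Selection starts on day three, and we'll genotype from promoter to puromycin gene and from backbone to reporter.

People often worry that human cells lack lambda integrase's bacterial cofactor, but you are supplying scIHF2.

What I checked was whether the enzyme has another way into the plasmid, because both your selection and your primers depend on one arrangement. A competing site can divert a reaction to a product that such tests miss. When a donor carries attL as well as attB, IntC3 usually inserts the whole thing through attL, which can leave the backbone between the promoter and the marker.

That requires an attL on the donor, and yours has only attB. Such donors recombine with attP in the ordinary way. Expect promoter, attR, puromycin gene, GFP cassette, backbone, attL, reporter. Targeted clones should be resistant and give both of your junction bands, so go ahead with the selection and primers you have.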